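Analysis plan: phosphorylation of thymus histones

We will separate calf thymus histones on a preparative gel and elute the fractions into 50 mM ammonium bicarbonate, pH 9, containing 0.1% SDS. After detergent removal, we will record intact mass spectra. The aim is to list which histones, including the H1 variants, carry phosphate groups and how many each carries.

**Cleanup.** We will precipitate with trichloroacetic acid (TCA). Each 100 µL of eluate will receive 33 µL of 100% (w/v) TCA dropwise, stand on ice for 30 minutes and be spun at 10,000 g for 10 minutes at 4°C. Pellets will be rinsed twice with 500 µL of ice-cold acetone (16,000 g, 5 minutes, 4°C) and air-dried. We expect to recover about half or more of each fraction's protein.

**Rationale.** Ordinary acetone precipitation of calf thymus histones dissolved in this buffer leaves H1 undetectable and introduces +98 Da satellites. That would remove a main target and clutter the region where we seek +80 Da phosphorylation shifts. Support for these effects is limited, and whether they carry over to real eluates is unknown.

**Interpretation.** We will not score +98 Da peaks as phosphorylation. Because TCA favors H1, we will not report ratios between histones as original abundances.

**Acceptance.** We will score a fraction only if its pellet redissolves and its spectrum shows any H1 it started with, free of +98 Da satellites.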